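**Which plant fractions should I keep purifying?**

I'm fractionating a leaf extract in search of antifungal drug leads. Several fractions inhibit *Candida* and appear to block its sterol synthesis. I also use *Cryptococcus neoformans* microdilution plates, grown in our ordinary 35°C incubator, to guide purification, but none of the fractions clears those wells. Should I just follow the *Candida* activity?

**Best answer:** First try them under 5% CO2, roughly what tissue contains. It changes cryptococcal membranes, so an air incubator can make sterol inhibitors look weaker than they are. Whether your fractions behave this way needs testing.

Dilute each across two plates of MOPS-buffered RPMI, without Tween or serum, and inoculate identically. Incubate one with CO2 and one without, for three days at 35°C. Confirm steady pH and healthy untreated wells. Pursue fractions that repeatedly clear wells at a quarter of the air concentration or less and approach their *Candida* potency. If both plates stay cloudy, follow *Candida*.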